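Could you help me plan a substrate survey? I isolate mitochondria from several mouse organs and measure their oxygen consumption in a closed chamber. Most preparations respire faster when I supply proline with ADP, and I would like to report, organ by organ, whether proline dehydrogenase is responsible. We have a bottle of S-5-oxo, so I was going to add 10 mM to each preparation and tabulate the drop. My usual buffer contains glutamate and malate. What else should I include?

Build the survey around tetrahydro-2-furoic acid (THFA). At 10 mM, S-5-oxo inhibits proline-driven respiration in mouse liver mitochondria but leaves kidney essentially unchanged, whereas THFA inhibits both. Your table could therefore show a zero for an organ that relies on the enzyme.

Use 5 mM proline and 2 mM ADP. Leave out glutamate and malate, which mask proline's contribution, and avoid succinate, which acts synergistically with it. Titrate THFA through 2, 5 and 10 mM, looking for a progressive decline. Keep proline identical across chambers because it competes with the inhibitor. If you also try S-5-oxo, run liver as its positive control.

For each organ, confirm that the same doses inhibit the enzyme in alamethicin-permeabilized mitochondria, detecting the product with 2-aminobenzaldehyde at 440 nm against a proline-free blank. Where THFA suppresses both respiration and enzyme activity, credit proline dehydrogenase regardless of the S-5-oxo result.

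Expect small signals from brain and heart, which have little activity. The tissue difference rests on limited evidence, so these organ-by-organ checks matter.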